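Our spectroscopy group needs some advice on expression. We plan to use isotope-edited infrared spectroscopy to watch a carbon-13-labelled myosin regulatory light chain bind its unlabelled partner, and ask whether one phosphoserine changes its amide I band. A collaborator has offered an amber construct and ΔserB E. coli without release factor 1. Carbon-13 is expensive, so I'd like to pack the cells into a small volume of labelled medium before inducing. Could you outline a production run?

Change the dense culture first. In the strain of this type where the effect is known, high-density labelling yields ample full-length protein, mostly without phosphate, so your spectra could describe the unmodified chain. Warm, low-density growth restores roughly 80–90% phosphorylation or better there.

Use complete medium at 37°C, induce with 0.11 mM IPTG around OD600 0.8, and harvest after about 4 hours. Your host and protein's phosphorylation is unknown until measured, so run this small and unlabelled first. Once nearly everything migrates behind an unphosphorylated control on a Phos-tag gel, repeat it with carbon-13.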